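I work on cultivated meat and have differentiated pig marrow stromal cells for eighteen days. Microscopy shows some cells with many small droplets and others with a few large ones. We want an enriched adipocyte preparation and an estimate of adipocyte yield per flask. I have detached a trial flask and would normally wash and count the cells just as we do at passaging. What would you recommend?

Find out where your adipocytes go before pouring anything away. A passaging wash loses whatever floats, while skimming loses whatever sinks. Human marrow stromal cultures can produce buoyant adipocytes, as can C3H10T1/2 and mouse ear mesenchymal cells. In contrast, mouse OP9 cells after six days' induction are expected to pellet at every stage, from about 7 to 40 µm, with many larger than 35 µm. There is no established explanation, and none of this predicts your pig cells.

1. Mix the suspension, record its volume and hold back an uncentrifuged reference.
2. Give the remainder a gentle spin. Retain the surface material, underlying liquid and pellet, and inspect each for lipid-laden cells containing nuclei.
3. Measure counts and diameters, correct for volume, and compare the pellet with the reference, especially above 30 µm. Seek missing cells in the upper fractions. Free fat suggests that some have ruptured.
4. Assess maturity from droplets and cell size jointly, since small cells can stain too. As a rough buoyancy guide, calculate the lipid fraction f as the sum of cubed droplet diameters divided by the cubed cell diameter. Density is about 0.91f + 1.06(1 − f) g/mL, so floating in buffer takes f above roughly 0.4.
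5. Harvest and wash a floating layer if there is one. If adipocytes settle, or your product needs particular sizes, separate them gently by size, for example by deterministic lateral displacement through micropillars. Conventional fluorescence sorting risks losing the biggest cells.
6. Calibrate any array on the pig cells themselves. Stir and filter what goes in, and reconcentrate what comes out with a gentle spin, again checking top and bottom.

Report yield from all fractions together, because even a very pure top layer may leave adipocytes below. Repeat the reference comparison whenever you extend differentiation or use a denser medium.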